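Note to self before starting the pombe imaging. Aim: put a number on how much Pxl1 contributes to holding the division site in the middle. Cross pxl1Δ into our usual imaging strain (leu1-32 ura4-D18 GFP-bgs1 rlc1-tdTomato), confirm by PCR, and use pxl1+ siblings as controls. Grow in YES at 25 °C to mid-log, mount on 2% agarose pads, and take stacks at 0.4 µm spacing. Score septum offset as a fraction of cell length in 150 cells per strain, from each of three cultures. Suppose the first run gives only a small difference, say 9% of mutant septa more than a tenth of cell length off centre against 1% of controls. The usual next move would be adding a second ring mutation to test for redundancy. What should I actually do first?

We should start with what an off-centre septum records, which is where the ring ended up once wall synthesis fixed it in place. A small difference could mean that another protein covers for Pxl1, but we would see the same thing if something in our strain limited how far a loose ring could travel.

Could it just be noise? We would have about 14 displaced septa against one or two per 150 cells, so agreement across three cultures would make that unlikely. The 0.4 µm spacing hardly matters, because we measure along a cell lying flat, and a tenth of its length is typically about 1.4 µm. PCR covers the deletion, and growth at 25 °C gives us a valid answer for that temperature. Misplaced nuclei or unequal tip growth could add offset, but would not readily explain a weak phenotype.

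The markers are harder to dismiss. Rlc1 is a light chain of the myosin that puts the ring under tension, and Bgs1 builds the primary septum that helps anchor it. We have tagged both sides of the very connection Pxl1 supports. A slight change in myosin activity or Bgs1 abundance could be invisible in pxl1+ cells, yet reduce or increase sliding in the deletion. Our siblings share the tags, but with their rings securely anchored they cannot reveal that interaction. This is only a risk, though it bears directly on the number we want, and a second ring mutation would inherit it.

So we should first measure pxl1Δ and pxl1+ without either tag, alongside the tagged pair, staining all four with Calcofluor and comparing the full offset distributions. Septum position needs no fluorescent protein, so this is cheap. If the deletion's effect changes, we report the untagged value, and if it stays small, redundancy becomes worth testing. I am confident about that order, though unsure whether the tags will prove to matter.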